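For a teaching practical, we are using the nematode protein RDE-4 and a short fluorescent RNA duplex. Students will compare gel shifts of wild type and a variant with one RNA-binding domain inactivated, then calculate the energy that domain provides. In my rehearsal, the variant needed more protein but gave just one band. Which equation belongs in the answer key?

Size both complexes by gel filtration before writing the key, using at least three protein concentrations across each binding transition. RDE-4 self-associates, and inactivating a domain in such proteins can make the complex larger and slower despite weaker binding, apparently by multimerization. One band does not reveal the subunit count. If sizes stay steady and stoichiometries match, use ΔΔG = RT ln[Kd(variant)/Kd(wild type)]. If the variant's complex is larger or keeps growing, have students report its apparent Kd and size without assigning the energy difference to that domain.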